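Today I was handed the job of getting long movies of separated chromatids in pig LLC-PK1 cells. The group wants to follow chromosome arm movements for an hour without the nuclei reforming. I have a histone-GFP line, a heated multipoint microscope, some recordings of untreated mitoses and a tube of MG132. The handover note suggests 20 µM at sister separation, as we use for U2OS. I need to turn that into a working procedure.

I can't assume that the timing transfers. The drug has to take hold after enough securin is gone for sisters to part, but before the last cyclin B goes. Addition at onset manages that in U2OS, whereas Drosophila S2 cells need it roughly 30–60 minutes earlier. Even that figure is loosely established, and I have none for these pig cells. If I dosed only at onset and saw normal exits, I wouldn't know whether the drug was ineffective or merely late.

My first session will therefore measure the lead time I need.

1. I'll mark many metaphase cells in plain medium at our working temperature, without picking out those that look ready to go.
2. I'll take a baseline round, add MG132 to 20 µM straight away, note the time and leave it in.
3. I'll follow every position for at least an hour, reserving two or more so that I can see arrests persist. Five-minute rounds cover many cells, though I'll need quicker ones if the window seems close to zero.
4. I'll score each complete movie as normal exit, anaphase arrest or failure to leave metaphase. Final frames could mislead me, because held chromatids can regroup.
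5. I'll subtract addition time from each onset time and plot outcome against that difference. The useful window lies between the normal exits and the point where cells stop entering anaphase.

If that window sits near zero, I can dose single cells at onset as the note suggests. If it falls much later, I'll keep dosing whole groups and choosing the cells that separate within it.

A real arrest should keep chromatids apart and condensed well after controls have formed nuclei. I'll also give some cells 10 µM RO-3306 after 30–60 minutes of arrest, expecting prompt exit. Since Cdk1 stays active during the hold, I'll interpret arm movements alongside our untreated recordings.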